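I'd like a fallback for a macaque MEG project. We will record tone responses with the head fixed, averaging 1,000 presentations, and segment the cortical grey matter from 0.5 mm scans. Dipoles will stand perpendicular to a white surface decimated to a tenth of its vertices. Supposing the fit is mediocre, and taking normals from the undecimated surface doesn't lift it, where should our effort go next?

Both of your models describe the same boundary, one in more detail. Extra detail often moves a prediction so little that noise covers the difference, and it leaves untouched any error in choosing that boundary as a guide.

For human white surfaces of about 30,000 vertices, going back to the original normals changes direction by roughly 10°, and so does patch averaging. Neither improves evidence, probably because errors only become visible near 15°. Cortical columns also needn't cross that boundary at right angles. If something similar holds in macaques, you could blame the recordings while a poor orientation model goes unchallenged. That is only a suspicion, as their folding, brain size and distance from the sensors all differ.

Put the effort into link vectors between corresponding white and pial vertices. In humans these swing the dipoles by about 25° and generally improve the fit. Build paired surfaces, remove the same vertices from each, and give them one triangulation. Leave each source at its white vertex, aim it at the pial partner, and recalculate the lead fields.

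Before inverting, measure the mean angle between links and normals, with both pointing outward. Simulate patches in the macaque anatomy at your signal-to-noise ratio, adding orientation error about 7° at a time until free energy is 3 below the true model's. If your mean angle clears that threshold, compare both models on the tone responses, and adopt the links if they win by more than 3.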